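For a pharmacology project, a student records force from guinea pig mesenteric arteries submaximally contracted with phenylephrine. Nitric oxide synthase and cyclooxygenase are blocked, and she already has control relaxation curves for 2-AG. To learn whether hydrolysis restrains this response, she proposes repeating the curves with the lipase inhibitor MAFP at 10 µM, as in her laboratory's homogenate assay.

**1. Why would greater relaxation fail to answer her question?**

MAFP might lower tension without any added 2-AG. In rat mesenteric arteries it reportedly does so above 30 nM, and her choice is about 300 times higher. The lost force could be mistaken for potentiation or leave too little contraction to measure against. More phenylephrine would not remove this action.

**2. What treatment should she start with, and why can it work?**

She should apply 30 nM MAFP for 40 minutes before building a 2-AG curve from 1 nM to 10 µM. Covalent binding lets a small concentration inactivate progressively more enzyme. Since MAFP blocks several hydrolases, she should also seek enhancement with 300 nM JZL184 before crediting monoacylglycerol lipase.

**3. How can she tell whether those amounts suit guinea pigs?**

The rat thresholds are uncertain and may not transfer. She should first follow contracted segments given only inhibitor or vehicle for the length of a curve, reducing any concentration that lowers tone. If tone holds but potentiation is absent, she should incubate longer or verify enzyme inhibition before using more.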